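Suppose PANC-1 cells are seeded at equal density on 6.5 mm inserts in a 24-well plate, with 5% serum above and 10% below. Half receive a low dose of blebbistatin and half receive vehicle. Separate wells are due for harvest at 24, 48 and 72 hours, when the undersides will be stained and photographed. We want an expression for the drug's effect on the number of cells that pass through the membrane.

Most people would first divide the treated underside count by the control count. To see what that ratio measures, follow a cell through a pore. It either remains on the membrane or lets go, ending up afloat or on the well floor. Long incubations with serum above favor the second outcome.

Let N cells cross, with U remaining attached and D dropping off. Ignoring division and death for now,

N = U + D.

If f = D/(U + D) is the fraction lost, then U = N(1 − f). For treated (t) and control (c) wells,

Ut/Uc = (Nt/Nc) × (1 − ft)/(1 − fc).

The stained ratio equals the crossing ratio only when both groups lose the same fraction. A myosin inhibitor may alter anchoring, so greater loss could cancel greater crossing. Since f has no standard value, we must measure D.

At each harvest, remove the insert gently and count its underside. Centrifuge the lower medium and count its viable cells, S. Fix the floor with 70% ethanol, wash it gently twice in PBS, and count about eight random fields at 100×, or the whole floor if cells are few or uneven.

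With field area a in cm², and mean field counts m for the membrane and w for the floor,

U = m × 0.33/a, and D = w × 1.9/a + S.

Simply adding m and w would give the floor about a sixth of its proper weight.

Report U and D separately, and estimate the drug's effect as (Ut + Dt)/(Uc + Dc). Higher D at constant U means greater accumulation beyond the membrane, whereas lower U at constant N suggests weaker anchoring. If D is always negligible, the original ratio suffices.

To test our simplifying assumption, check viability and repeat with mitomycin C titrated to arrest division without killing. Speed appears nowhere in these equations and requires its own assay.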